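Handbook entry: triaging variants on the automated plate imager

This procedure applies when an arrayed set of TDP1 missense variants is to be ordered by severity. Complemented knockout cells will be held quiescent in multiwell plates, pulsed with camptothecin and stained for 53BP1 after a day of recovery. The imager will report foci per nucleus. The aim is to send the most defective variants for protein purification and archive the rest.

1. Run neutral comets on every variant before archiving any, including those the imager scores as recovered. Retesting only the wells with many foci cannot reveal a defect that foci miss. In quiescent RPE-1 cells, H263A largely clears its foci despite persistent breaks, possibly through weak signalling of those breaks. It looks milder than H493R by foci, but worse by comet at double the dose.

2. Prepare matching plates for the two assays, each with wild type and empty vector. Use the same culture format and drug concentration, since unequal treatments make a disagreement hard to interpret.

3. Begin with 25 µM camptothecin for one hour, followed by drug-free medium. Confirm that the imager resolves individual foci. If the dose has to change, change it for both assays.

4. Collect untreated, washout and 24-hour samples for each readout. These give the background, the initial damage and the damage left after recovery.

5. Embed and lyse the comet samples. Electrophorese at 0.5 V/cm for one hour in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Judge tail moments against the same line's untreated sample, as backgrounds can differ.

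6. Compare the readouts variant by variant. A match for one substitution does not validate another in the same protein. Do not substitute a γH2AX channel for the comets, because it marks the same foci as 53BP1.

7. Follow up conflicts by premature chromosome condensation, which shows breaks physically in non-dividing cells. Fuse five recovered cells per mitotic HeLa cell in 50% polyethylene glycol, incubate with demecolcine for one hour at 37 °C, and count fragments in Giemsa-stained spreads.

8. Draw up the purification list. Keep the imager's scores for lines where the assays agree. Where tails remain after foci clear, enter the variant as unrepaired, rank it by the physical measurements, and send it for purification if that places it among the worst.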